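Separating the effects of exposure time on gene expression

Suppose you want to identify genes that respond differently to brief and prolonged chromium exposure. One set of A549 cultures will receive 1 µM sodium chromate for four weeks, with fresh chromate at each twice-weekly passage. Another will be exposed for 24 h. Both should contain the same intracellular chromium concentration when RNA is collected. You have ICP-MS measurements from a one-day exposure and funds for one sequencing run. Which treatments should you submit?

Measure the chromium in chronically exposed cells before choosing the one-day dose. Since cells trap chromium as Cr(III), a model with constant uptake and daily division predicts a plateau at twice the 24 h level. Passaged A549 cells can instead settle near one third of that level, even with redosing and slower growth. An acute dose chosen from the model could load the cells about sixfold too heavily, and genes responding to burden would appear to respond to duration.

1. Run a two-week chronic pilot, measuring weekly to confirm a plateau. Keep harvest density, medium volume and time since dosing constant.
2. Divide the chromium in each digest by the product of cell number and mean cell volume. For planning, expect 60–100 times the medium concentration chronically and roughly 260 times after one day. Centre the standards for chronic samples on the digest equivalent of 90 µM, covering about 20–400 µM.
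3. Subtract untreated background from both burdens, then calculate: matching dose = acute test dose × chronic burden / acute test burden. For chronic 1 µM, expect an estimate near 0.35 µM.
4. Test 0.1, 0.2, 0.35, 0.5 and 1 µM for 24 h at the chronic harvest density, and interpolate the final dose. Proportional uptake is unconfirmed for acute doses below 1 µM, and equal density may narrow the gap.
5. Verify the match in sister cultures at RNA harvest. Also sample a day after feeding and just before the next feed to look for peaks, and assay spent medium for depletion.

Submit the two verified treatments, each with its own untreated control.

The planning ratios rest on limited evidence from one cell line, and the cause of the lower plateau is unresolved. Do not assume they apply to nondividing cells, particulate chromates, other metals or different feeding schedules.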